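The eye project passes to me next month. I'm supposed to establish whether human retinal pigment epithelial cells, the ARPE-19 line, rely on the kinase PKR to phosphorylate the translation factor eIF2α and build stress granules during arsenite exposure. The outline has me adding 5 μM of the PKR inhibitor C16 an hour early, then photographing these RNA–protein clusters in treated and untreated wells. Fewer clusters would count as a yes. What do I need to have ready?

C16 at 5 μM is the very treatment that, in rat kidney NRK-52E cells, removes granules yet spares eIF2α phosphorylation, while nuclear HuR and TIA-1 proteins spill into the cytoplasm. I don't know whether retinal cells follow suit, but if so, my yes would be unfounded. I'll measure phosphorylation, granules and HuR's nuclear-to-cytoplasmic intensity ratio with and without drug, in both stressed and resting wells. Granule loss with steady phosphorylation won't count as reduced signaling, however HuR looks. I'll answer yes only if both fall and PKR knockdown agrees.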